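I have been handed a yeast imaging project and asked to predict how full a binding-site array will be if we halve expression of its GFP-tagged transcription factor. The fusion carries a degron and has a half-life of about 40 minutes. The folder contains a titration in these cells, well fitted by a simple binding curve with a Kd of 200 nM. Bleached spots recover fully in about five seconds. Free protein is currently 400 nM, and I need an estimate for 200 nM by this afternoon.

I will use the ordinary binding equation, occupancy = C/(Kd + C), with C as free concentration. It gives about two-thirds now and one-half after the change. A degron would worry me if bound molecules were destroyed about as fast as they let go, or faster, since apparent Kd rises by 1 + kdeg/koff, the ratio of degradation to dissociation rates. But these spots exchange within seconds, while turnover takes tens of minutes, making that correction well under one percent. The construct can stay as it is, and I will report about 50% occupancy.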